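A template-switching assay is meant to count how often a reverse transcriptase jumps from one template to a chosen second one. Products are scored by length. However, jumps to another copy of the first template can give similar lengths, inflating the count.

Blots of gasdermin D are meant to measure activation of a cell-death protein. Infected macrophage-like cells can yield two fragments of almost equal size, only one matching the pore-forming form, and antibodies recognise both. Each assay credits the desired molecule with anything that migrates like it.

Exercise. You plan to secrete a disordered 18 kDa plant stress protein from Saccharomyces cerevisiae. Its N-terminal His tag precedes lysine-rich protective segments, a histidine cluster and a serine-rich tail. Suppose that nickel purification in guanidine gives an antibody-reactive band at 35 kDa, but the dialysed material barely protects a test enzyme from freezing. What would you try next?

Solution. The 35 kDa band corresponds to the DNA of expected length, and the antibody, as with gasdermin, shows only which protein it came from. If the protective segments are missing, you could dismiss a useful protein without ever testing it. Unlike the gasdermin doublet, this may not yield to a longer gel, because there may be no intact band to resolve.

In Pichia, a disordered protein can be cleaved yet run far above its calculated mass because of O-glycans. It can also lose its tag and still bind nickel in guanidine, probably through native histidines. Suspect this here, and check before changing the assay. Compare anti-tag and anti-target blots, and identify each major band's start by Edman degradation. If the start is internal, repeat the purification with protease inhibitors. An unchanged pattern points to earlier cleavage, so try a yapsin protease knockout and sequence again, since another protease may cut nearby.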